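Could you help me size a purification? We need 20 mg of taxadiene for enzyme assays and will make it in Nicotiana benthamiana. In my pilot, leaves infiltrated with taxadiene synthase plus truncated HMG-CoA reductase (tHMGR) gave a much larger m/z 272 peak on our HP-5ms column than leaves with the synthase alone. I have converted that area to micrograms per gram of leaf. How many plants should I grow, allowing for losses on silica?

In this plant, tHMGR raises a native compound that elutes about 0.1 minute before taxadiene and shares m/z 272, 257, 122 and 107. Your pilot yield may therefore be inflated severalfold, leaving you short of plants.

First express tHMGR without the synthase and acquire full scans of both extracts. Look for the host compound's extra ions, 218, 203, 175 and 147, especially at the peak's leading edge. If they appear, adjust the oven program until the compounds separate, and integrate only taxadiene. Then divide 20 mg by the corrected yield per plant and by your expected fractional recovery.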